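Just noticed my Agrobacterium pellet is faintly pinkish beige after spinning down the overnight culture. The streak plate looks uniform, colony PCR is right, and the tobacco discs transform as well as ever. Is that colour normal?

Yes, that's normal. Agrobacterium pellets are often cream to faintly pinkish beige, and packing the cells together shows up colour that you don't see in the broth. The shade varies a little with the medium and the age of the culture.

With a uniform streak, the right PCR result and tobacco transforming as usual, there's no reason to suspect contamination or do extra checks. Resuspend to your usual OD and carry on.

I'd only restreak from the glycerol stock if you started seeing mixed colony types, a distinctly red or yellow pellet, or cultures turning dense much faster than usual.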